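A kinase assay is meant to show whether an enzyme puts phosphate on a protein. I've been reading that substrate made in E. coli can arrive already phosphorylated, probably by bacterial kinases. An antibody can't tell old phosphate from new, so the test enzyme gets the credit.

My other reading concerned viral mutants and their repaired controls. Both can be correct at the target gene yet differ elsewhere, through variants fixed during purification or gained in passage. Whatever those variants do is blamed on the gene. In both cases, trusted material brings something of its own into the result.

Now for my flies.

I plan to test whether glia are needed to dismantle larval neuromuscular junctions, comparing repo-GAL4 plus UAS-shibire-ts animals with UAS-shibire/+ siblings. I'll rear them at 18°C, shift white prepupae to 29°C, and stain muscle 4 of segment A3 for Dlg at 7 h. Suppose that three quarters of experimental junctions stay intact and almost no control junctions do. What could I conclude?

I am treating an established stock as a mere switch, and only one group inherits it. Anything such a stock does unprompted gets counted as the treatment's work. The driver is my bacterial substrate, never examined untreated, and the siblings are my repaired virus, differing in more than I intended. I would be liable to overstate the need for glia.

In fact, repo-GAL4 without shibire can leave 50-70% of junctions postsynaptically arrested under these conditions, while UAS-only animals look nearly normal. My three quarters could be entirely background. Sequencing wouldn't settle this as it might for a virus, since the cause is unknown and could be GAL4 itself.

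So driver × background strain goes into the first round, beside driver × UAS-shibire and UAS-shibire × background, all shifted together. I'll report only the excess over the higher control. If the driver's baseline is high, I'll backcross or try Gliotactin-GAL4, testing that alone too.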